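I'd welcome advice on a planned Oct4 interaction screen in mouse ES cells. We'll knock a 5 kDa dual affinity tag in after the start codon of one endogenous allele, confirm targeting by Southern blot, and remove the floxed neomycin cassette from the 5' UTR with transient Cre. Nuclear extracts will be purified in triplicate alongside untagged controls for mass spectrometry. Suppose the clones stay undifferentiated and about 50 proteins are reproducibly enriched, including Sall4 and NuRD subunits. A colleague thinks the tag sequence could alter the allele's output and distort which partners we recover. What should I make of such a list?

The colleague's concern has a reasonable basis. Sequence added beside the start codon, together with the loxP site left in the 5' UTR, could change translation or protein stability. The question is whether the change could be large enough to alter what Oct4 binds.

Distortion would most plausibly require substantial overexpression, which favours weak associations, or a dosage shift that changes the cells' identity. Here the bait remains under its own promoter and enhancers, the disruptive cassette is gone, and the other allele is untouched. ES cells also tend to differentiate when Oct4 rises modestly or falls substantially, so undifferentiated clones argue against a gross change in total dose. They do not prove equal output from both alleles, because one can sustain self-renewal. However, a weaker tagged allele would mainly reduce yield and lose scarce partners, rather than create reproducible false ones. Recovery of Sall4 and NuRD, both established Oct4 associates, indicates that enough bait is present and that it enters its normal complexes.

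A separate limit is that co-purification need not mean direct contact. Untagged controls account for proteins that bind the resin, but not for those carried along by another partner or by DNA. Several NuRD subunits probably arrive as one complex, possibly through Sall4. DNA bridging could explain some other entries, and nuclease treatment would help identify them, but it is unlikely to explain away the core result.

The list should therefore be accepted as a credible, incomplete set of Oct4-associated proteins at near-physiological expression, and the screen can proceed as planned. An anti-Oct4 western blot should resolve the 5 kDa shift and answer the colleague by comparing tagged and untagged protein in the same lane. New candidates chosen for follow-up merit reciprocal co-immunoprecipitation in untagged cells.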